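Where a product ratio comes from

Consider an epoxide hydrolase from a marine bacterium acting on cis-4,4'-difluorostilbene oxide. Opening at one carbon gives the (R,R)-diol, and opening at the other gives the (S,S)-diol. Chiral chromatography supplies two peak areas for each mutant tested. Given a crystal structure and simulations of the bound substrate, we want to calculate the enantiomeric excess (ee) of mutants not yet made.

Peak areas reflect competing rates, each approximately proportional to exp(−barrier/RT). The shared reactant energy cancels, leaving the ratio r ≈ exp(ΔΔE/RT), where ΔΔE is the unwanted minus the wanted transition-state energy. Thus ee = (r − 1)/(r + 1) ≈ tanh(ΔΔE/2RT).

Counting near-attack conformations assumes that the remaining climb costs both routes equally. Aryl substituents can break that assumption through late clashes and orbital alignment, however thorough the sampling. Therefore, obtain ΔΔE by optimizing both transition states in a 300–350-atom active-site cluster with dispersion-corrected density functional theory. Evidence is limited, so first reproduce known mutants of opposite preferences.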